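Roughened acrylic can pull many bacteria out of suspension, probably by adhesion. Coat it with a light-activated disinfectant, and it removes few in darkness. Subtracting the bare plastic's loss therefore robs the coating of credit for its killing.

In brain slices, an old, decayed nitric oxide donor seems an obvious negative control. Yet it can almost extinguish receptor responses, probably through unidentified breakdown products. In each case, something chosen for doing nothing changes the measurement.

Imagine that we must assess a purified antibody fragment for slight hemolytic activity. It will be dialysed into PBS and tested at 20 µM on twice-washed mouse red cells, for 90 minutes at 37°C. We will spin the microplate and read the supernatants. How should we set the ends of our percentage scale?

The lower end requires a condition that we trust to be uneventful. If it causes losses that the sample is spared, the scale starts too high and weak effects vanish.

Dialysate is as inviting as that spent donor, but behaves more like the acrylic. Washed cells can lyse without protein, and our fragment may protect them, probably by coating surfaces, even while rupturing some. We could mistakenly call it nonhemolytic.

So set 0% with 20 µM bovine serum albumin in that dialysate, adding a mass match if the fragment is much smaller. Set 100% with detergent. Run dialysate alone and report it separately. If it exceeds albumin, the gap shows roughly how much hemolysis a result of "equal to buffer" could hide.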